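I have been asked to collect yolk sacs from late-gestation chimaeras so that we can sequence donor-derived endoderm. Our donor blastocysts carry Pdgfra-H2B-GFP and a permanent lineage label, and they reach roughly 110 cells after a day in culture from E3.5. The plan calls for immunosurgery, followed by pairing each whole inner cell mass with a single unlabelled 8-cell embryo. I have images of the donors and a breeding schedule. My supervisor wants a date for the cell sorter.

Any booking assumes that these pregnancies will last, so I need to work backwards. At this age the inner cell mass has an epiblast side and a polarised endoderm side, and only the host can supply trophectoderm. If I drop them together casually, some will land with endoderm outward. It will stay there, leaving a gap in the trophectoderm. Those embryos could implant and reassure me, yet never reach term.

So the green face must touch the blastomeres. I will locate it under fluorescence, turn it towards the host in M2 with 300 µg/ml phytohaemagglutinin, and only then let them stick. After an M2 rinse, each pair goes into KSOM under oil, where I will look again in case anything has rolled.

I want a 48-hour pilot first, showing no surface GFP and an unbroken CDX2-positive layer around the donor cells. That also lets me see whether donor endoderm persists inside. Then I can transfer subsequent batches at about 24 hours into the oviducts of day-one pseudopregnant females and book the sorter from that date.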